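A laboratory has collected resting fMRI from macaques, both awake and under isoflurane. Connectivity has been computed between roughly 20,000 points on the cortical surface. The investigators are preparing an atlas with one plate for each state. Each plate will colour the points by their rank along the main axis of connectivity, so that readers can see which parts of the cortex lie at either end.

Most analysts would start with diffusion map defaults of 10% density, normalized angle and alpha 0.5, and here that is appropriate. These settings can miss state differences in gradient range when the cortex is divided into only about eighty regions. Such comparisons call for planned runs with a cosine kernel and 50–90% density. This atlas, however, displays ranks, which stay the same however much an axis shrinks or stretches. Compute the gradients with the defaults, match their order and signs between states, and plot the ranks on the surface.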